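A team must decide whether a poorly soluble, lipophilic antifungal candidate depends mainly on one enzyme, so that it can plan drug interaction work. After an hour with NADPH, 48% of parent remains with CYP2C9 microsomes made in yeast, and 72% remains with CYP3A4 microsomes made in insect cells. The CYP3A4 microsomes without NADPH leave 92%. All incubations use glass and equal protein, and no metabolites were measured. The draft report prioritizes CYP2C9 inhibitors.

The only cofactor-free incubation contains insect cell microsomes, while the apparent winner comes from yeast.

**1. What can the team say about each enzyme?**

CYP3A4 shows 20% NADPH-dependent depletion, if that exceeds replicate scatter. For CYP2C9, recovery is 48% and the fraction metabolized is unknown. Preparations can differ by tens of points in non-metabolic loss of hydrophobic drugs, even in glass at equal protein.

**2. May it provisionally credit CYP2C9 with 44% and prioritize those inhibitors?**

It may not. The yeast preparation might leave 48% without any NADPH, making the whole turnover an artifact. How often such mismatches occur is poorly established, so only a direct check can justify the ranking.

**3. Which experiment would support the decision?**

Run both preparations with and without NADPH, alongside a microsome-free blank and each non-expressing host with NADPH. Sample from time zero. Compute 100 × (parent without NADPH − parent with NADPH) / starting parent within each preparation. Where background or scatter rivals depletion, measure metabolites using authentic standards. Compare rates only during linear product formation.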